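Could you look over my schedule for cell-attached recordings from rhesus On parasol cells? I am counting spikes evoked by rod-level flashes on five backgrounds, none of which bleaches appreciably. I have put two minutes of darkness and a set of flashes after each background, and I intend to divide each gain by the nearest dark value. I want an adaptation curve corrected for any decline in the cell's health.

That curve could come out too low, and a declining cell could look healthy. Darkness suppresses weak responses, and prior light appears to ease this suppression without bleaching, inflating your later denominators. Two minutes may not restore it.

Finish your dark measurements, using several flash strengths, before any background. Then deliver a fixed flash on 0.05 isomerizations per rod per second, where responses are linear, and repeat this between test backgrounds. Drop stretches where that response shifts persistently beyond trial scatter. Normalize only to this reference or the initial darkness, stating the flash strength.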